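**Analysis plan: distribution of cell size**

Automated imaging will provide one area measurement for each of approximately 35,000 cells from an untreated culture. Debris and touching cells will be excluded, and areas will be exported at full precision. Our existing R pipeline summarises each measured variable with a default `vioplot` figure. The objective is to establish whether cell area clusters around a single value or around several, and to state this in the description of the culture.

**Basis for the conclusion.** We will not classify the distribution from the pipeline figure. Its smoothing can conceal the valley between equal groups roughly 2.5 within-group standard deviations (SD) apart, and our large cell count is no guarantee against this. Nor will we assume that the software uses a textbook bandwidth.

**Primary analysis.** Unrounded areas will be submitted to Hartigan's dip test, using `diptest::dip.test(area)`. We will treat p < 0.05 as evidence against unimodality even if the violin has a single bulge. The accompanying figure will come from `DataVisualizations::MDplot` and will be compared with a histogram with narrow bins.

**Supporting analyses.** We will superimpose a normal curve centred on the median, with SD equal to IQR/1.349, where IQR is the interquartile range. A flat summit or shoulders will be recorded as suggestive of a mixture only. Apparent features will be checked against quantiles, the observed extremes and D'Agostino's skewness test. Minor ripples will not count as peaks, since MDplot can exaggerate them.

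**Sensitivity.** The approximate separation quoted above applies to large, equal Gaussian groups and may vary with software version. We will therefore generate data at our final cell count from one Gaussian and from pairs separated by 2.0 to 3.0 SD in steps of 0.2. Each setting will be tested 100 times, its rejection rate recorded, and examples drawn with the same plotting functions.

**Reporting.** The test and plotting function will be identified. If the checks are negative, the conclusion will read "no evidence of multimodality", followed by the smallest separation reliably detected. We will note that unequal groups are likely to require more separation. We will not claim a homogeneous culture, because equal Gaussian subpopulations closer than 2 SD produce only one mode.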